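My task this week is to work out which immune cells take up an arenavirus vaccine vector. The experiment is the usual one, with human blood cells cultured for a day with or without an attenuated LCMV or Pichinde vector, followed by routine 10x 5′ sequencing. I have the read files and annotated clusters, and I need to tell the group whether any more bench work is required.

Probably none is. I might expect tailless arenavirus RNA to escape oligo-dT, but the standard primer catches it readily, often in around a third of monocytes.

I will put the NP, GP, L, Z and transgene coding sequences into the host reference as genes, realign everything, and calculate the share of cells with any vector RNA per donor and type. Mocks, exposed lymphocytes and empty droplets will show me the background. I will consider custom primers only if signal remains weak when an independent assay shows infection.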